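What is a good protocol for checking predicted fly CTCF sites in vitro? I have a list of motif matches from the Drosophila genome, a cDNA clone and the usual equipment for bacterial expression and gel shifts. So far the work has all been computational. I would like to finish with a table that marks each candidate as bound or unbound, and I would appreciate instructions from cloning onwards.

The choice that matters most is to screen with full-length protein. The eleven zinc fingers look sufficient because they recognise the motif, but on their own they can miss real sites and put false negatives in your table. How often this happens is not established.

1. Clone the whole coding sequence as a GST fusion and express it in E. coli, which yields enough active protein for gel shifts.

2. Purify it on glutathione resin and check its integrity by SDS-PAGE. The calculated mass is about 120 kDa. If you see breakdown, lower the induction temperature before considering truncation.

3. Prepare labelled probes of 150–250 bp for your candidates, a known site and an unrelated sequence.

4. Mix each probe with 0.2 µg of protein in PBS at pH 7.4 containing 5 mM magnesium chloride, 1 mM zinc chloride, 1 mM DTT, 0.1% NP-40, 10% glycerol and 200 ng/µl poly(dI-dC). Set up GST-only reactions too. Leave them for 15 minutes at room temperature.

5. Resolve the complexes on 3.5% native polyacrylamide in TAE for three hours at 12 V/cm and 4°C.

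6. Titrate full-length protein against any unshifted candidate. Write "unbound" only if it remains free across a series that shifts the known site.

7. Optionally, run a fingers-only fusion alongside, since it can separate single from double occupancy at closely spaced sites. Match the molar amounts, using picomoles = nanograms divided by mass in kDa. A blank result with this fusion settles nothing.

8. Write "bound" when full-length protein shifts the probe and the controls are clean, even if the fingers fail. Mutate the motif if you doubt the specificity.

Your table will describe what CTCF can bind. Even a strong match that shifts well may be unoccupied in cells, so that question needs chromatin immunoprecipitation.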